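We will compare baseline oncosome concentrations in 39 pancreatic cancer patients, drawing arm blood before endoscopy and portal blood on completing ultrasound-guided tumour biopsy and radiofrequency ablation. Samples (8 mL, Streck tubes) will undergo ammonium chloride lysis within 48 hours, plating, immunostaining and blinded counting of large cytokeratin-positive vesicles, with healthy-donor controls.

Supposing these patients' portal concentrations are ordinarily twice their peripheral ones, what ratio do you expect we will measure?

This assay counts large cytokeratin-positive vesicles present at the moment blood is drawn. It cannot readily distinguish spontaneously shed oncosomes from similar blebs and fragments released by injured epithelial cells. Needle biopsy and radiofrequency ablation both disrupt tumour tissue, and the pancreas drains into the portal vein, so released material can reach the sampling site within seconds to minutes, before passing through the liver or being diluted in the general circulation.

That matters here because the arm sample precedes the injury and the portal sample directly follows it. Only the numerator receives the extra material, and baseline vesicles are sparse enough that disrupting even a little tumour could add appreciably to them. Blinded counting and healthy-donor controls cannot separate the effect of sampling site from that of the procedure.

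I would therefore expect a measured ratio above two, possibly well above, although its size cannot be predicted. Ablation also coagulates local vessels, so release may vary considerably between patients. The result would not be a valid estimate of the baseline gradient.

Draw the portal blood under ultrasound guidance before any biopsy or ablation, and take the arm sample at the same time. Those pairs should return a ratio near two. If procedural release is also of interest, collect a second pair afterwards and analyse it separately.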